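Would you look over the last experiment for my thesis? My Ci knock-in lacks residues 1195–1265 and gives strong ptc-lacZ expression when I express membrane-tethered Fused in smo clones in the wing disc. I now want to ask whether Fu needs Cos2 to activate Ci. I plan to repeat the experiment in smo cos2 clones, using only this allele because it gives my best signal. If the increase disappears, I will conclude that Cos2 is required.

Your deletion spans S1230, a Fu site, so this allele cannot answer that question for Ci in general. Without Cos2, activated Fu still roughly doubles the activity of intact Ci. Variants missing a cluster fail to rise and often fall, however strongly they respond with Cos2. I expect your increase to disappear or reverse, probably because Cos2 helps Fu act through an incomplete set of sites.

Add a dose-matched wild-type knock-in, with each allele as the sole Ci source. Measure both in smo and smo cos2 clones, with and without activated Fu. Divide clone intensity by wild-type border intensity from the same experiment, subtract activity without added Fu, and test two-sided. If wild type rises without Cos2 while your variant does not, the requirement belongs to the variant.

Stain full-length Ci to check abundance, and score anterior Engrailed in case ptc-lacZ saturates. The reversal rests on limited evidence, so confirm the site with point mutants. For claims about normal signaling, compare borders with and without Fu kinase activity.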